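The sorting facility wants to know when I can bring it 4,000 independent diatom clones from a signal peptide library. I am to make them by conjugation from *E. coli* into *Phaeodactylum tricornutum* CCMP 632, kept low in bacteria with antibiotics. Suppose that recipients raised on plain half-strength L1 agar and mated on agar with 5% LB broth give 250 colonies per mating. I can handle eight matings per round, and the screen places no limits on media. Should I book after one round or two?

Each colony comes from a diatom that received a plasmid and survived selection, so my total is the number of cells mated times the colonies obtained per cell. At the supposed rate, eight matings give 2,000 clones, which suggests two rounds.

But that treats the yield per cell as fixed. For CCMP 632 maintained on antibiotics, it more than doubles when the recipients spend the preceding four days on agar containing 5% LB. The harvest more than doubles too. I must not count that second gain here, because I am limited to eight matings with a fixed number of cells in each. My planning figure is therefore 8 × 250 × 2 = 4,000, although my plasmids could shift the size of the improvement.

I need four days on half-strength L1 with 1% agar and 5% LB, at 18°C with 14 hours of daily light. Then I will mate 10⁸ diatoms per plate on the same medium, allow two days of recovery, and select without LB for 7–10 days. That totals 13–16 days. I will book for after one round, adding time to expand the clones.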